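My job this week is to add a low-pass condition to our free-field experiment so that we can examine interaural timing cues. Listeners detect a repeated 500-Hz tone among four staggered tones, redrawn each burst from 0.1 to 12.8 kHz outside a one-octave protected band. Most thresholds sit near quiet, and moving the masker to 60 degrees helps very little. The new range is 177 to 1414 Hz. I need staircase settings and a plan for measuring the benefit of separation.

Thresholds in this task depend heavily on whether listeners can segregate the signal. Widely scattered tones make that easy, whereas tones confined to three surrounding octaves can mask as strongly as tones inside the protected band. Density gives me only 10 log10(6/2), or about 5 dB. I should prepare for about 20 dB, with listeners becoming more alike.

I will measure quiet thresholds and a reference using four tones within a third of an octave of 500 Hz, with level and timing unchanged. That reference is my forecast for the low-pass, co-located threshold, and my starting levels and ceiling must clear it.

Since the 20 dB is loosely established, I will interleave both ranges within listeners. Twelve broadband tones will provide a control matched for density.

Each range needs its own co-located minus separated difference. Our small benefit so far probably reflects having almost no masking to remove, which I can check person by person. Low-pass release could reach tens of decibels, though a higher baseline does not promise it.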